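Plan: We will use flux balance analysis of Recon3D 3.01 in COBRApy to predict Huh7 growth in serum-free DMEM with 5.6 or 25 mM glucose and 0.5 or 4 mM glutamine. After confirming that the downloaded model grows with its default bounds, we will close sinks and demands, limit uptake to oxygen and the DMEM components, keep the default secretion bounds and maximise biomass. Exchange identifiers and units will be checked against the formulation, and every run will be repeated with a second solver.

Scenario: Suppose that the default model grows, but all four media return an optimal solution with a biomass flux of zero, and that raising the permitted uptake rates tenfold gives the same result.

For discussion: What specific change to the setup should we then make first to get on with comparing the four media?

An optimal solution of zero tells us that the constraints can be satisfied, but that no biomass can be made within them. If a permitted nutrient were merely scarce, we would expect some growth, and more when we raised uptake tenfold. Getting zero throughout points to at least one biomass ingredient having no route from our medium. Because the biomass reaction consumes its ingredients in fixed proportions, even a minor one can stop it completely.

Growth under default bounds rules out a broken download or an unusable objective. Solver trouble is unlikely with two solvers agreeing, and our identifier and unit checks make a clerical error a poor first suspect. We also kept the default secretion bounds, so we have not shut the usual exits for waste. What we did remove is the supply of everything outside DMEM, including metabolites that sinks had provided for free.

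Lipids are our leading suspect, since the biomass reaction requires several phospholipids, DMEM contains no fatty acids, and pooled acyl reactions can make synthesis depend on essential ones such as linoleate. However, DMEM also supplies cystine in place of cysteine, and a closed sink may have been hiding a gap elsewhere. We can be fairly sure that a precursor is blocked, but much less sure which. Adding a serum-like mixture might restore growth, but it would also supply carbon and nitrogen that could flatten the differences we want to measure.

What matters next is whether the medium lacks a nutrient or the network lacks a reaction. This release has a missing connection that was found in computational experiments, on limited evidence, and that one could not infer from zero growth. Biomass phospholipids are built from generic acyl groups named Rtotal, Rtotal2 and Rtotal3, and nothing makes these from the real fatty acyl-CoAs. They were coming from a triglyceride sink that we closed. We can confirm this in minutes with temporary demands, expecting lysophosphatidic acid and phosphatidylcholine to be blocked although fatty acid synthesis works.

Our first change is therefore a reversible cytosolic pooling reaction that yields four Rtotal-CoA from an assumed equal mixture of one stearoyl-CoA, one palmitoyl-CoA, one oleoyl-CoA and one octadecadienoyl-CoA, plus reversible conversions of Rtotal-CoA into Rtotal2-CoA and Rtotal3-CoA. All four donors must be producible from DMEM, so we will test them, taking care that the last does not depend on dietary linoleate. We will also check that closing all uptake leaves no ATP or carbon production. We can then maximise biomass in our four media with no supplement.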